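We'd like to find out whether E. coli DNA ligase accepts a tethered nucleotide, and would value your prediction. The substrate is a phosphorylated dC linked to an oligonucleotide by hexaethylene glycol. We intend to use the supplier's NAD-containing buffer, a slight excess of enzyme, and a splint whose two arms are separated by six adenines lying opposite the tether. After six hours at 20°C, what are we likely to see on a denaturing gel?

The familiar trap with this enzyme is giving it ATP as its cofactor, but your buffer has the NAD it needs.

My concern is that a flexible leash is being asked to reach past a stiff section of the assembly. Wherever that section is longer than the leash and reluctant to bend, the reacting groups are seldom together. The reaction then looks dead even if the catalyst is perfectly capable.

Six adenines, when stacked, separate their neighbours by about 29 Å. Hexaethylene glycol favours about 19 Å and cannot exceed roughly 25 Å. With T4 ligase this arrangement barely reacts, probably because the stack holds the junction out of range. That geometry belongs to the DNA, so I suspect you will see little or no product, and might conclude that your enzyme rejects tethered nucleotides. It may, but this design couldn't tell you.

Give it a splint whose unpaired bases either fit the tether or can loop out. With T4 ligase, six thymidines yield about forty times as much as six adenines, and two thymidines, matching the tether's span, do best. Make two thymidines your main test, with the six-thymidine and six-adenine versions beside it, and sample at one, six and twenty hours. Include T4 ligase, in its own buffer with at most 33 µM ATP, as a positive control. If reach is the obstacle, product should appear first with the two-thymidine splint.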